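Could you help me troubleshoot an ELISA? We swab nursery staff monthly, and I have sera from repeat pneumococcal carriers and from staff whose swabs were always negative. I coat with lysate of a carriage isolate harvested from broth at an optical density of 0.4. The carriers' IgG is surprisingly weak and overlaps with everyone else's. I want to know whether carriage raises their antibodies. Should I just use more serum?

These readings arise when antibodies raised against bacteria in the nose meet whichever antigens you put on the plate. Colonizing pneumococci live in biofilms, whose proteins differ substantially from those of mid-log cells. Your coating can therefore understate the response and flatten group differences, and more serum cannot supply missing antigens.

1. Screen your isolate for biofilm formation with crystal violet. If it forms little, include a strong former.
2. Dilute it 1:100 in Todd-Hewitt broth with 0.5% yeast extract, and leave it in a polystyrene dish for 24 hours at 37°C in 5% CO₂.
3. Wash twice with PBS, collect the attached cells, and lyse them exactly as you lyse a parallel broth culture.
4. Coat each lysate at 2 µg/mL and titrate all sera on both, around 1:1,000. Include a low-reactivity control serum.
5. Compare the staff groups on each coating before accepting that they are alike.

Human evidence is thin, so measure the gap in your own samples. Remember also that swab-negative adults have probably carried pneumococci before.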